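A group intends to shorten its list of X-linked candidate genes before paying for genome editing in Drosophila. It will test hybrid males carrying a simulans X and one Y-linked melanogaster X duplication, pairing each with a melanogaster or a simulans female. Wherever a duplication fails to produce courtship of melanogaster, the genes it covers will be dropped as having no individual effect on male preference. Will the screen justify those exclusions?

The shortened list could omit the very genes the group wants. To see why, let p be the fraction of a line's males courting a given female type. Exclusion assumes that any preference shift raises p(melanogaster). Yet these hybrids can shift while p(melanogaster) stays at zero. A result expected with or without an effect cannot rule one out.

Nor can a fall in p(simulans) rescue the decision. That fraction reflects general willingness to court as well as preference, and carriers average less than half the duplication-free value.

The useful quantity must therefore involve an acceptable target and a comparison within one genotype: D = p(F1) − p(simulans). A uniform reduction in courtship shrinks D but cannot reverse its sign.

Pilot LHM, simulans and LHM × simulans Lhr F1 females together. If males reject LHM but sometimes court F1s, verify that D is positive with the whole melanogaster X and negative without any of it, then measure every line. Keep unclear regions on the list, and spend the editing budget where positive D survives multiple-test correction and recurs with independent, overlapping duplications.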